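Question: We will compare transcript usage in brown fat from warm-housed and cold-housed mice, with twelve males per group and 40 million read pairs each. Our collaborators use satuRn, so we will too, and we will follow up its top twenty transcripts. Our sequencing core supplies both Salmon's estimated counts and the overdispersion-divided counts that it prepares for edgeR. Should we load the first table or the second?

Best answer: The second table has been tailored to a model other than the one you will fit. Extra processing sounds like extra quality, but rescaling that repairs one model's assumptions can disturb the quantities on which another depends.

Division removes the excess variance from reads that fit several isoforms, which suits a negative binomial analysis. In satuRn, each transcript is instead treated as a share of its gene. Two isoforms with 100 reads each, divided by one and by four, go from an even split of 200 to an 80:20 split of 125. That change is probably why division can worsen satuRn's ranking, although the explanation is untested. Your top twenty could contain more false leads, and I can't say how many.

Load the first table, because satuRn should receive raw estimated counts. Keep the second for edgeR, limma or gene-level DEXSeq, which benefit from it, and don't expect it to fix DRIMSeq. Twelve mice per group is reasonable for satuRn. With only three to five it finds little, and edgeR's rewritten diffSplice on divided counts offers much more power with false discoveries controlled.

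The evidence comes from simulations, and experience elsewhere is mixed. Check by running both tables and, if the top twenties differ, testing several transcripts unique to each by isoform-specific RT-qPCR.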